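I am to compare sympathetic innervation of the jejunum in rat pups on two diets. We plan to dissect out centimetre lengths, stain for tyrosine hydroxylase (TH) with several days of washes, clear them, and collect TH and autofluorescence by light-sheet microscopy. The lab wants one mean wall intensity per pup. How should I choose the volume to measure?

These are layered objects that get tugged and rinsed long before anyone measures them. A poorly anchored layer can give way under such treatment, leaving me to describe whatever lay beneath. Cell culture has a similar trouble: rinsing weakly adherent producer cells tends to reduce their yield, probably in part by loosening the sheet.

My vulnerable sheet is the outer muscle. In neonatal mouse gut it can peel almost invisibly, along with the nerve-rich myenteric plexus. For rats that is only my suspicion, but it would probably lower the mean and could pass for a dietary effect. The mouse also shows an unrelated error, in which bright incoming axon bundles raise the mean.

So I'll code the samples and build 3D surfaces from both channels before drawing anything. I'll search every side for muscle edges and bare submucosa, settling doubtful patches in slices. Only wall with both myenteric and submucosal plexuses complete will count, and dim but intact wall stays in. Then I'll remove incoming bundles with TH displayed, drop the mucosa and lumen, and divide summed intensity by the remaining volume.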